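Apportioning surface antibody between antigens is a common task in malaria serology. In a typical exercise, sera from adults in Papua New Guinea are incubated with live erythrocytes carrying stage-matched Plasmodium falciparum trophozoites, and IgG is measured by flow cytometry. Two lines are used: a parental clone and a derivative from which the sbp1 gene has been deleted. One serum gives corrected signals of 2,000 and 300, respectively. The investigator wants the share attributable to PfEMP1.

Hastily discounting the 300 units as partly leftover PfEMP1 would inflate the answer. That concern belongs to var promoter knock-downs, which appear to retain surface PfEMP1 and need mild trypsin (10 µg/mL) before serving as a baseline. This derivative lacks SBP1, which is required to bring PfEMP1 to the surface, so ordinary subtraction is appropriate without digestion. The PfEMP1 share is (2,000 − 300)/2,000, or 85%. The remaining 15% represents all other targets together, with the usual caveat that the deletion might affect some of them too.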